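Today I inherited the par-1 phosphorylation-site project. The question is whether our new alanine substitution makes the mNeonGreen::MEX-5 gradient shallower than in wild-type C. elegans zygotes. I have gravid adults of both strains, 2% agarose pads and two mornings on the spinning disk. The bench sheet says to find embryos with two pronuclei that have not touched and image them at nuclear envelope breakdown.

Above all, I must accept only zygotes that have reached maternal pronuclear migration by the time I lower the coverslip. Those did their polarizing in the uterus. The sheet also lets in younger ones, where compression could scatter the mutant values without disturbing wild type. I will log coverslip contact and stage both strains straight away, with fluorescence off. If an embryo is too young or unclear, I will cut more worms and never wait for it. Only one allele underpins this rule, so I will test ours by comparing mean and spread against a separate, deliberately early set.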